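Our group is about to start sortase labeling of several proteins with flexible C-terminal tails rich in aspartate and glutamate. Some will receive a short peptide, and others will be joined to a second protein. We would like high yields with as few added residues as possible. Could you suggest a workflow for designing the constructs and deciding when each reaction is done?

Begin with the residues that will sit just before each recognition motif, since a flexible tail can still make a slow substrate. Villin 4's acidic end, attached directly to the motif, hasn't finished ligating after four hours. Adding one glycine takes it past 90% in that time, and adding ten residues (four glycines and a serine, twice) completes it within 30 minutes. That is with SrtA7M and 200-fold triglycine at room temperature, so your proteins need their own measurements.

First, test each direct fusion with its real partner at the concentration you intend to use. Sample at half an hour and four hours, using intact mass spectrometry for peptide partners and SDS-PAGE for protein partners.

Keep any construct that converts well enough. Even a slow one will serve if it supplies enough product and you can remove the leftover substrate.

For the rest, try a spacer first, in parallel with the direct fusion. Acceleration implicates the junction, whereas no benefit from the ten-residue version points to enzyme, partner or conditions. Given your priorities, start with one glycine and reserve the longer spacer for jobs where speed matters most.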